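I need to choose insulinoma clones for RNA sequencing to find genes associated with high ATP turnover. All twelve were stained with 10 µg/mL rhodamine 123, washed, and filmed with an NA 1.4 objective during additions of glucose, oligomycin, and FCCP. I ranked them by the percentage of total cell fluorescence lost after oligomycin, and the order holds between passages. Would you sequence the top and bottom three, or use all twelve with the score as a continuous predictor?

First rebuild the score from mitochondria-free nuclear pixels, since either design depends on what it measures. With quenched rhodamine 123, oligomycin can make mitochondria darker without hyperpolarizing them. Because they emit most of the light, you could spend your budget finding genes associated with that darkening. Stable rankings and percentage normalization offer no protection.

For every clone, run a spatial high-pass filter to pick out mitochondria, then take each pixel's maximum over the whole recording. Use that map to outline nuclear patches that no mitochondrion visits. Extract their background-corrected intensities from the unfiltered data, relative to baseline, and require an increase after FCCP. These patches report cytosolic dye, which decreases as mitochondria hyperpolarize.

Also extract mitochondrial intensity from the filtered data. Wherever it falls with total fluorescence while the nuclear patches stay unchanged, discard the old score.

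Before sequencing, confirm any surviving differences with calibrated, nonquenching TMRM, because nuclear responses also depend on each clone's mitochondrial content and starting potential. Assess ATP turnover itself through oligomycin-sensitive respiration. A clone near maximal potential can make ATP while showing no further hyperpolarization.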